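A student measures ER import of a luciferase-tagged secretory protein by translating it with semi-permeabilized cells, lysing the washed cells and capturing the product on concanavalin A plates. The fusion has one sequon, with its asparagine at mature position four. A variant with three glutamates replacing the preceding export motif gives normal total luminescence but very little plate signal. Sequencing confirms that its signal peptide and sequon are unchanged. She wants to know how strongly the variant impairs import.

**Question 1. Does the low plate signal establish an import defect?**

No. The lectin captures glycans, so it reports import only if imported chains are glycosylated equally. Acidic residues between a cleavage site and a closely following sequon can prevent glycosylation of a normally imported, normally cleaved protein. Nor should she expect removing the motif to uncover the site, because wild type can be glycosylated despite being able to engage its export receptor there during translation. Support for glycan loss is limited, and labs' findings differ. Some acidic variants remain glycosylated, so she must test hers.

**Question 2. How can she find out what happened?**

She first replaces the acceptor asparagine with glutamine in three backgrounds: wild type, the acidic variant and a cleavage-blocked mutant. She translates all five constructs and treats aliquots with or without proteinase K before lysis. Protected bands represent imported protein, whereas adhering precursor is digested.

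Next she runs them side by side on a gel long enough to resolve 2–3 kDa, the size of one glycan. Standards are essential because a retained signal peptide, at about 0.11 kDa per residue, adds a similar amount.

A protected variant level with both cleavable glutamine constructs, below wild type, is cleaved but unglycosylated. A variant above its own glutamine partner has a glycan. If the two cleavable standards differ, the uncleaved one helps separate failed cleavage from charge-dependent mobility. She finishes with Endo H, which should bring wild type down while leaving an unglycosylated variant in place.

**Question 3. If the glycan is missing, what should she measure instead?**

She should calculate import as protected product divided by total product, without lectin capture. For later work on the motif, she should verify that the glutamine-only construct still binds the receptor and is secreted, then compare it with the acidic glutamine construct. Both lack the glycan, which isolates the effect of the motif.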